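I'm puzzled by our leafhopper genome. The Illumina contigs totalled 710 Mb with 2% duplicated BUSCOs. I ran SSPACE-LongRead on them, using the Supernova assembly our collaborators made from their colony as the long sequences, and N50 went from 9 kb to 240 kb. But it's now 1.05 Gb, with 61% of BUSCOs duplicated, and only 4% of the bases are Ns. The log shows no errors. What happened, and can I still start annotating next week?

You've most likely carried both haplotypes from the Supernova assembly into your scaffolds, so don't annotate this version, as alleles would be counted as extra genes. Ns explain only about 40 Mb of the 340 Mb increase, leaving 300 Mb of extra sequence, which fits the jump in duplicated BUSCOs. Next week is still realistic if you switch to a clean assembly.

My first suspect is that the Supernova file is megabubbles output, which writes both haplotypes together, and pooling colony animals probably worsens this. Raw output, combined pseudohap2 files or divergent alleles assembled separately would also be redundant. SSPACE-LongRead expects reads, and redundant long sequences can lead it to lay out the two alleles as separate loci, however clean your contigs are. A less likely possibility is that the inputs were swapped or concatenated. Neither would produce an error.

Ask which export style was used and how many insects went in. Run BUSCO and seqkit stats on the Supernova file, expecting high duplication and excess length, and check the -c (contigs) and -p (long sequences) arguments in your command. Then align your original contigs to the new scaffolds with minimap2 -x asm5. Two identical placements mean that contigs were reused, whereas slightly different copies, or long stretches absent from your contigs, point to Supernova sequence being included.

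Either way, ask your collaborators for a pseudohap2 export, ideally from one insect, and use just one of its two files. Re-exporting may not rescue a pooled library, and even one insect's pseudo-haplotype can retain extra alleles. Check for duplicated BUSCOs, regions at half depth and length above a k-mer estimate from one individual, then run Purge Haplotigs or purge_dups if needed and recheck. If it is then more complete and contiguous than yours, and their colony suits your purpose, simply annotate that. If you need your own population's sequence, run ragtag.py scaffold with it as the reference and your original contigs as the query. RagTag uses each contig once and adds only gaps, although the order will reflect their colony. I wouldn't try to rescue the SSPACE output by purging, since bad joins would remain.

Go ahead once the non-N length is near 710 Mb or your k-mer estimate and duplication is back around 2 to 3%, with completeness no lower than before. Afterwards, run BUSCO on the proteins too, with one isoform per gene, as genome mode can understate duplication. Meanwhile, start RepeatModeler on the original contigs, as you'll need that library anyway.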